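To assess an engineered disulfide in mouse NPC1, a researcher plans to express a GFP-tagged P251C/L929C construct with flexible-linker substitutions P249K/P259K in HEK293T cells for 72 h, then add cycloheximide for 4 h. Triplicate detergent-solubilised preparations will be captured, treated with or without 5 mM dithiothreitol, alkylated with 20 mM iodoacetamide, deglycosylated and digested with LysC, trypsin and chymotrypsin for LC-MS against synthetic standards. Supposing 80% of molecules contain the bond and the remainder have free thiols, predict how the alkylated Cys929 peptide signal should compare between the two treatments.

The alkylated Cys929 signal should be about five times higher after reduction. Without dithiothreitol, only the free 20% reacts with iodoacetamide. With it, essentially all can react, since 20 mM iodoacetamide exceeds the 10 mM thiol contributed by dithiothreitol.

Could the added lysines disturb folding and change this? Substitutions in a flexible linker are unlikely to do so, and the stipulated 80% already describes the lysine-bearing protein. Both treatments also use that same construct and yield the same alkylated peptide, so the substitutions do not bias the ratio.

The prediction holds: the unreduced sample should give about 20% of the reduced sample's signal.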